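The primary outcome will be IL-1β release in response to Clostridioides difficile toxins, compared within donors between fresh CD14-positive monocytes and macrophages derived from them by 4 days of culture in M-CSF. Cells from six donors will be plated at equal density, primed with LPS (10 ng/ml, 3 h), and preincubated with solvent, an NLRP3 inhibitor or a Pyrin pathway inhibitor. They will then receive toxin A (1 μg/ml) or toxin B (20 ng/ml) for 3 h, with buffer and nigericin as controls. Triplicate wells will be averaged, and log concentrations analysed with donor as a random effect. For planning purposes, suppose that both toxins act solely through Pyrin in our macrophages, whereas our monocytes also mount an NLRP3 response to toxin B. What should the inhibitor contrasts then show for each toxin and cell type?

Each inhibitor will be compared with solvent within donor, stimulus and cell type, and reported as a ratio with its confidence interval. LPS alone can elicit some NLRP3-dependent IL-1β from fresh monocytes, which could make a toxin response look slightly sensitive to NLRP3 inhibition. The primed buffer wells share that background, so reading each toxin against buffer with the same inhibitor accounts for it. Nigericin should be blocked by the NLRP3 inhibitor and spared by the Pyrin pathway inhibitor.

A response using only Pyrin will disappear when that pathway is blocked, whereas one using both sensors can continue through the other. In macrophages, the Pyrin pathway inhibitor should therefore bring both toxin responses close to buffer, and the NLRP3 inhibitor should affect neither. Toxin A in monocytes should show the same pattern. Toxin B in monocytes should be the exception, with substantial release surviving Pyrin inhibition and a partial reduction on NLRP3 inhibition, although that reduction may be small if Pyrin alone drives near-maximal release.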